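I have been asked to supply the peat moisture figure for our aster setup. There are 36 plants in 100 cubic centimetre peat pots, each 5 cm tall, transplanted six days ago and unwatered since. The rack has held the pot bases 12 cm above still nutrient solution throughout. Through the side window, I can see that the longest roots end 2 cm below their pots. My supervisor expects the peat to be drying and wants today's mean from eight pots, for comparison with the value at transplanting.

Before averaging, I should ask whether anything supplies water to some pots and not others. Roots can do that. Across a gap of 1–2 cm, as few as three stuck together can wick enough solution to hold peat above 70% water by volume, while unconnected pots dry. In that situation I would need separate figures for pots with bundles, separate roots and no connection.

Here, though, the longest roots stop 10 cm short of the liquid. Even a tight bundle would have nothing to draw on. The pots do not touch the solution, and nobody waters them. They all belong to one class, so my supervisor's plan is right.

I will do the job as follows.

1. I will write down the date, gap, pot height and root length so that the figure has a clear context.
2. I will choose eight pots at random from the whole rack, since the easiest ones to reach might dry at a different rate.
3. I will cut off each shoot and weigh the pot immediately in a labelled tin, before more water evaporates.
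4. I will oven-dry the samples to constant weight, using the same temperature as for the transplanting samples, then cool them in a desiccator and reweigh them.
5. I will calculate percent water as 100 × grams lost / pot volume in cubic centimetres. With these pots, each gram lost represents one percentage point.
6. I will report the mean, standard deviation and number of pots beside the starting value.

I expect a decline, although the balance will have to tell me how large it is. My methods sentence will say that moisture was measured by oven drying six days after transplanting, when no roots had reached the solution. One mean with its spread answers the question, so I will book the oven for this afternoon.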